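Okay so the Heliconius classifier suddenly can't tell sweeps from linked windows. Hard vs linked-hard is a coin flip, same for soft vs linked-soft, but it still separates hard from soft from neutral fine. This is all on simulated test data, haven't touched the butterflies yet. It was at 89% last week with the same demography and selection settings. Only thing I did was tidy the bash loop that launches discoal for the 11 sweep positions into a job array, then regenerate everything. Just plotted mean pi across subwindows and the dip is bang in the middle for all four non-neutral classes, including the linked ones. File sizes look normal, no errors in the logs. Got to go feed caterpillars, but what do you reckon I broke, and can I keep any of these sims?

The sweep position almost certainly isn't reaching discoal, so every job is putting the sweep at the centre, which is the default of 0.5. Your linked classes are then just more central sweeps, which explains both the coin flip and the pi plots. Most likely the tidy-up dropped or hard-coded -x, or the position is no longer calculated from the array index.

Run head -n 1 on the raw outputs (through zcat if gzipped), because discoal records its command there. For indices 0 to 10, -x should be (i + 0.5)/11, running from about 0.045 to 0.955. Calculate it with awk, since bash only does integer arithmetic. If the headers are right, check whether the feature step is reading the central file for every position, in which case you only need to rebuild the features.

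Otherwise, keep the neutral and central hard and soft sims. The mislabelled ones are usable as extra central sweeps, provided their seeds differ and you keep the classes balanced. Regenerate the ten off-centre positions for both hard and soft, then rebuild the features and retrain, replacing the linked test data too.

Before launching the full array, run a few dozen replicates at positions 0, 5 and 10 and check that the pi dip moves from left to right.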